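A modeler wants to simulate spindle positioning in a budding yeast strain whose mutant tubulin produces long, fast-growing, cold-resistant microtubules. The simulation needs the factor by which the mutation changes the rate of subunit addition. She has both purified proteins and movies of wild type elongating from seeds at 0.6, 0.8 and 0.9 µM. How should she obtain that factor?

Subunits arrive in proportion to concentration C and leave at a roughly constant rate, giving growth rate v = kC − b. The factor is therefore k(mutant)/k(wild type), and these slopes require no shared concentrations.

That matters because an assembly-favoring mutant may polymerize in solution at her usual loadings. She should dilute it far below them and fit wherever seeds elongate.

Failing that, she can compare a 1:1 blend with wild type at equal totals, choosing C so that wild type cannot grow at C/2. Growth then implicates the mutant, but this lightly tested fallback cannot supply her pure-mutant parameter.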